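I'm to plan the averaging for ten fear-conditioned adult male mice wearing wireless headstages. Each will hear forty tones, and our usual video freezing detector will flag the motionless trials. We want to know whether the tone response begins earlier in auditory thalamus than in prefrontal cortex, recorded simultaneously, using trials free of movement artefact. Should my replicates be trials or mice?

I'm selecting on stillness in animals under a load, and a load can supply its own reason for staying put. Even adult males may rest a headstage on the floor or wall, probably because it's heavy, and then nobody can tell freezing from repose. If I were measuring fear, I'd need a pilot, and perhaps lighter hardware or another cohort.

But that error requires me to interpret the stillness. Some of these mice may well prop, yet a motionless trial is free of movement whatever the reason, and both regions are compared within the same trials.

I'll use the detector as it stands. For each mouse, I'll average the flagged trials, find the onset in each region and subtract. Trials from one animal aren't independent, so my replicates are the ten within-mouse differences.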